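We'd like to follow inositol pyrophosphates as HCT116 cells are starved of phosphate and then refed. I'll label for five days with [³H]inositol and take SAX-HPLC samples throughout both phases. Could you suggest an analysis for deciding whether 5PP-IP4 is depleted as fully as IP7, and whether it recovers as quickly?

Each peak totals the tritium in everything leaving the column at that moment. In HCT116 cells lacking IP6K1 and IP6K2, IP7 becomes undetectable, while the 5PP-IP4 position keeps a remnant, most likely another IP5 isomer. Taken at face value, such counts could make 5PP-IP4 seem to resist starvation.

First, confirm that radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 separate on your gradient, and give each matching peak its own window. The second rises with IP6K loss, so combining them could distort your curve.

Next, take the double knockout through the same time course, since the remnant's response to phosphate is an open question. In fed cultures, verify that it lacks detectable IP7 and IP8 but has normal IP6 and major IP5.

At every time point, normalize to lipid counts and subtract the knockout's 5PP-IP4 window from wild type's. The result tracks 5PP-IP4 itself only insofar as the remnant matches between the lines.

Plot the knockout signal as unidentified, and compare IP7's depletion and recovery with the difference curve, labeled "IP6K-dependent signal."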